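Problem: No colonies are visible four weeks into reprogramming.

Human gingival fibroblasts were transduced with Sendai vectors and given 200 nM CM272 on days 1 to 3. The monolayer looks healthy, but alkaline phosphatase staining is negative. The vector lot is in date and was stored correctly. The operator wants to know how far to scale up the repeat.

Likely cause: CM272 given after Sendai can eliminate colonies, despite improving lentiviral and episomal yields. It triggers interferon response genes, which probably shut down the replicating vector and hence the supply of reprogramming factors.

Remedy: Repeat at normal scale without the compound. A larger treated run is likely to be just as empty. To keep CM272, change to episomal plasmids and apply it after transfection.

Confirmation: This failure is sparsely documented and its mechanism is unsettled. Include a few treated wells beside the repeat, and compare first-week vector RNA, viability and final colony counts.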